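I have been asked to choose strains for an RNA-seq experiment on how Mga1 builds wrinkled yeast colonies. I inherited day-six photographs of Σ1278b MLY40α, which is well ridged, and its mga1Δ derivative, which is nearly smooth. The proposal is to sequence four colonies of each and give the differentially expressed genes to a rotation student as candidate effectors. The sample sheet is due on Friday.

Before filling it in, I need to know what those photographs compare. MLY40α has a premature stop in RIM15, 1216G>T, absent from its supposed twin MLY41a. The parent still looks convincing because that allele does little alone. Losing MGA1 also does little alone, but together the defects remove much of the structure. I would be profiling the loss of Mga1 in cells already defective for Rim15, and the student could spend months on genes that respond only to the combination. Extra replicates would not help.

So I will sequence RIM15 in both stocks, remake mga1Δ in verified MLY41a, and relabel the inherited knockout as a double mutant. Before extracting RNA, I will score coded colonies after six days on yeast extract and peptone agar with 0.5% glucose.

If we want the interaction too, I need wild type, mga1Δ, rim15Δ and the double, all MATa. Mixing in MATα would add its own modest reduction in complexity. Morphology cannot tell me whether transcripts show the same synergy, but those four genotypes can test it.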